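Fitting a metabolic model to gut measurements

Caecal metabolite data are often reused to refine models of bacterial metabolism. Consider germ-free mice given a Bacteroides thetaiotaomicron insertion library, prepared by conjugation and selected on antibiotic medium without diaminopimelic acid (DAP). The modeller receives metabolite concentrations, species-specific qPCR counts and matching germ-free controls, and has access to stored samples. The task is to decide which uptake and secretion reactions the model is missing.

First establish whose metabolism was measured. The E. coli donor usually shares the transposon's antibiotic resistance, so only DAP starvation holds it back. It sometimes survives, although how often is unknown. E. coli capable of growing in germ-free mice commonly reaches a billion cells per gram, and the model could acquire reactions belonging to the wrong species. Neither recipient qPCR nor clean control mice would expose the mistake.

Plate the administered culture aerobically with and without DAP. Colonies only on DAP suggest surviving donor, while colonies without it suggest an escapee or another contaminant. Regardless of the outcome, shotgun-sequence caecal DNA with germ-free, blank and donor-spiked controls. Verify hits by donor-specific markers and culture.

To estimate loads, divide each species' read count by its genome size, rescale these values to sum to one, and multiply by total cells per gram from flow cytometry.

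If the donor is present, the data describe a mixed exposure. Before adding reactions, particularly for acetate, formate, lactate, succinate, ethanol or ethanolamine, reproduce the relevant differences using a pure wild-type culture.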